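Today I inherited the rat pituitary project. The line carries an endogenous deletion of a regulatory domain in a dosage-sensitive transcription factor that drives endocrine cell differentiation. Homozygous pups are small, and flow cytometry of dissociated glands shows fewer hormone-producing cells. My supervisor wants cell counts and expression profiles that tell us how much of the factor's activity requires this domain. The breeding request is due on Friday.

Small pups tell me that the domain matters, but I cannot say how much until I know the protein level. A factor that loses the ability to damp its own expression can accumulate two- to threefold. My homozygotes could be visibly affected and still partly rescued.

Breeding is the slow part, so Friday's request must include a null line. Crossing Δ/+ with +/− should give me a quarter each of Δ/−, +/−, Δ/+ and +/+. I will produce Δ/Δ from parallel carrier intercrosses. I also need tissue with no factor at all, which means a conditional allele if nulls are not viable.

Libraries can wait until I have done intracellular flow on pituitary cells at a matched stage. My antibody must recognize something the deletion leaves behind. With geometric mean fluorescence, I will work out R = (mutant − null)/(wild type − null). I will check the transcript too, since a rise in both would hint at feedback.

R then picks my main group. Whichever of Δ/Δ and Δ/− sits closer to one goes against +/+ for counts and RNA-seq. If homozygotes are around two or higher, I expect that to be Δ/−. If they are barely raised, one copy could leave too little, and I will also need Δ/− versus +/−. If they are unchanged, homozygotes will do.

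I will examine glands from both mutants. Should Δ/− have less protein and fewer differentiated cells while +/− looks nearly normal, I will read that as support for compensation. Should Δ/− still overexpress, even its defect may be too mild.

Before dividing anything by the null effect, I must check whether null cells stall earlier. I will sort using markers independent of the factor and compare whole transcriptomes. Genes altered only in nulls get their own table, because stage and retained activity are both possible explanations.

I am borrowing this logic from a single B cell factor, so the rat staining will have to show whether it applies.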